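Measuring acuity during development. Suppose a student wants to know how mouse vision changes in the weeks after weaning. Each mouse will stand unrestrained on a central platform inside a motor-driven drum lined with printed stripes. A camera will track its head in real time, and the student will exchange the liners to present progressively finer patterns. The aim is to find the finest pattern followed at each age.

The first question with any tracked optomotor test is whether the animal's movement can displace the stimulus. It can when a virtual cylinder is continually recentered on the head. Overly rapid shifts then make mice appear agitated, and their reactions sometimes cause additional shifts, so the recentering should be slowed.

Here the stripes are printed on a physical drum. Its axle stays put whatever the mouse does, and the camera only observes. Real-time tracking therefore calls for no deliberate delay.

The student should follow the conventional procedure. Spatial frequency at the center, in cycles per degree, is the number of black-and-white stripe pairs around the drum divided by 360. After the mouse settles, each liner is rotated at the same speed in both directions under constant lighting. Head turns with the drum are compared with turns against it, and the angle trace is smoothed only as much as tracker noise requires. The student should record the finest reliably followed pattern as that animal's threshold and compare those thresholds across ages.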